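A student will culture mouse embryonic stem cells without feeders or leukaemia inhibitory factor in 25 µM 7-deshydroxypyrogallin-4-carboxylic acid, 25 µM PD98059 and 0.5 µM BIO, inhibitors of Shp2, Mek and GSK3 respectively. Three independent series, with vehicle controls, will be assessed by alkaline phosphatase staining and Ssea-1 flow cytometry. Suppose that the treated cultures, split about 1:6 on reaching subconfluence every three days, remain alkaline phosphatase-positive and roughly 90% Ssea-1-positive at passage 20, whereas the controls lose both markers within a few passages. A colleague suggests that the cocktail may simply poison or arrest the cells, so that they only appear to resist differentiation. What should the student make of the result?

The telling detail is that the cultures keep returning to subconfluence after a 1:6 split every three days. Each passage requires about 2.6 population doublings, so twenty passages represent roughly 52 doublings in 60 days, or one every 28 hours. That is slower than mouse embryonic stem cells at their best, but it amounts to a cumulative expansion of more than 10¹⁵-fold.

Arrested or dying cells would have been diluted away within a few splits. Some drug stress or slowing of growth is possible, but it cannot explain a population that keeps replacing itself while remaining about 90% Ssea-1-positive. The controls show that both markers are quickly lost under these conditions without the inhibitors, and three independent series make a chance variant an unlikely explanation.

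The student should conclude that the cocktail supports long-term self-renewal of cells with an undifferentiated marker profile, without feeders or leukaemia inhibitory factor. Full pluripotency would be a further claim, tested by differentiation after drug withdrawal, but poisoning or arrest does not account for this result.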